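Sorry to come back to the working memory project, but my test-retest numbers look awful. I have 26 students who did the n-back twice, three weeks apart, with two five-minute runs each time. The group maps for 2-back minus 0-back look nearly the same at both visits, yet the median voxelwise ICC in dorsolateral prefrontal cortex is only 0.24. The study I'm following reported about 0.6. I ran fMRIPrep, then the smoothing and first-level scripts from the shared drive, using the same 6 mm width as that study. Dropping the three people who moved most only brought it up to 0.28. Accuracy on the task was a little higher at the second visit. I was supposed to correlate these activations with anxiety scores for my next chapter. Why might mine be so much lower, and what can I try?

Your 0.24 is probably real, and is quite ordinary for single voxels with ten minutes of task data. Group maps can replicate beautifully while ICCs stay low, because ICC depends on stable differences between people. Similar students vary little, and subtracting 0-back removes much of that variation.

First check what the published 0.6 describes. A regional mean, a selection of strongly activated voxels, longer scans or a more varied sample could each explain the gap. So could the formula, since a single-visit ICC of 0.43 becomes 0.6 when reported for the average of two visits. With 26 people, an ICC like yours is also uncertain by roughly 0.35 either way.

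Next, check what the shared scripts actually do. A 6 mm setting can smooth much less than expected with an edge-preserving or masked method, or the model may be reading the unsmoothed files. Run a few people through a plain 6 mm FWHM Gaussian and compare residual variance as well as smoothness, since smoothing confined to cortex averages fewer voxels and can leave more noise at the same measured width. If either differs clearly, rerun everyone. Confirm too that both runs contribute and that the ICC uses contrast estimates.

Then extract the mean contrast from an independently defined dorsolateral prefrontal region and compare runs within each visit. Poor agreement there points to too little data or too little variation between people. Good agreement within visits but not across them suggests practice, state or alignment differences. Use ICC(3,1), which ignores a uniform practice shift. Motion looks secondary, given how little the exclusions helped.

For the chapter, I'd use that regional mean or a whole frontoparietal network mean, averaged over all four runs if you're studying trait anxiety. Averaging visits alone would lift 0.24 to about 0.39. Try 2-back against rest too, if you have rest blocks, though it's less specific. Choose before looking at anxiety scores. Even with perfect measurement, 26 people gives 80% power only for correlations above about 0.5, so recruit more or present this as exploratory, with reliability as a result in itself.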